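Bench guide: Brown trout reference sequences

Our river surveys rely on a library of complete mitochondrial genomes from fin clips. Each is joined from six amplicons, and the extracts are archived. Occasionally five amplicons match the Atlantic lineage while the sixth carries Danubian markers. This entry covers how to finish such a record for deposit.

1. Retrieve the archived extract. Old amplicons would perpetuate any tube swap.

2. Re-amplify and read the entire Danubian-type segment, overlaps included, and at least one diagnostic Atlantic-type segment. Repeating only the exception cannot validate the genome, because it may be the sole piece from this fish.

3. Identify each independently. If both are Atlantic, the usual outcome, replace the exceptional segment completely. If both are Danubian, resequence all six, since the majority was foreign.

4. Withhold records that still conflict, as contamination or nuclear copies may be responsible.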